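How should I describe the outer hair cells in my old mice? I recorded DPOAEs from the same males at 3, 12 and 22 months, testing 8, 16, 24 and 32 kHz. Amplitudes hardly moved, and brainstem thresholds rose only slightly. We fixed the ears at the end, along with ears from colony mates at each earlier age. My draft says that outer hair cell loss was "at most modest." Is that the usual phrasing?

Your recordings cannot support that sentence. An old mouse that hears well can produce almost youthful emissions while lacking around half to three quarters of the outer hair cells at the place assigned to the test frequency. You could be overstating survival two- to fourfold. I would worry most about 8 and 16 kHz, since these animals can lose cells from the apex first.

Why the signal persists is unsettled. The survivors may be enough, basal cells may contribute, or the frequency map may be somewhat wrong for the strain. Fortunately, you have the tissue to measure survival directly.

1. Take cochleae from all three ages, including the recorded ears. The middle group matters because apical loss can show before a year.
2. Prepare whole mounts and stain with phalloidin plus a hair cell marker such as myosin VI.
3. Image from apex to base, noting distance from the apex and covering all four frequency places. An intact base cannot vouch for the rest.
4. Tally inner and outer hair cells separately along 100 micrometer stretches, with extra stretches wherever loss is patchy.
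5. Compute percent survival as 100 × old density / mean young density at that position. Your young colony mates are the right reference, because strains start with different densities.
6. Set survival beside amplitude change for each frequency. Where they conflict, recheck the map and adjacent fields, and keep low counts that hold up. Scanning electron microscopy can show the remaining bundles, and quieter tones may expose deficits in future cohorts.

Until then, write: "Emission amplitudes were maintained at the tested levels. Cell survival was not measured, so substantial loss remains possible."

The sizes I quoted rest on males of a single strain, so let your own counts decide. There is no conversion from decibels to cells, and even a reduced emission could come from living cells that work poorly.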